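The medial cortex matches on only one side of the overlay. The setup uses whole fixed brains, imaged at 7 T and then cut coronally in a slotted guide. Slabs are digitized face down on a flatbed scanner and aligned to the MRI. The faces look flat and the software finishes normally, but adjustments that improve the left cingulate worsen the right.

**Likely cause.** The guide constrains the blade, but the hemispheres can still part and probably shift lengthwise. A flat face then spans two MRI depths, and a single smooth fit compromises between them.

**Remedy.** Mask each hemisphere in 3D and run the alignment once per mask, comparing MIND self-similarity descriptors at MRI resolution. Progress from rigid to affine to in-plane warping on roughly 32 control points. End each run by moving those points in all three directions simultaneously. Raise any 3 mm depth cap to accommodate 6 to 7 mm. Extra in-plane warping would merely deform the wrong anatomy.

Merge the results using T = wT_left + (1 − w)T_right. Try tapering w from one to zero across the midline, at a width that keeps the callosum aligned and unfolded.

**Confirmation.** Gray-white outlines should now agree on both sides and centrally. If sulcal patterns still differ, revisit depth. This remedy has been judged by eye, so measure error on landmarks that you did not fit.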